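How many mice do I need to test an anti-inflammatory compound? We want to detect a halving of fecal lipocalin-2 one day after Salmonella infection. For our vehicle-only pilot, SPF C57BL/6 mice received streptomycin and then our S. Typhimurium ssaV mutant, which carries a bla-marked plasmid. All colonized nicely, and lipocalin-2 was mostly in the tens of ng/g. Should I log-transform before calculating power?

Yes, but your pilot has almost no inflammation to halve. After streptomycin, SPI-2 mutants such as ssaV can colonize heavily with little day-one colitis, despite intact SPI-1.

Confirm your strain's ampicillin resistance, then repeat the pilot, replacing streptomycin with one gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. Infect orally 24 hours later with 5 × 10^7 CFU. Lipocalin-2 may be roughly 100-fold higher. The evidence comes from one institution, so verify values well above 200 ng/g and inflamed cecal sections. Calculate power from that pilot's variance.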